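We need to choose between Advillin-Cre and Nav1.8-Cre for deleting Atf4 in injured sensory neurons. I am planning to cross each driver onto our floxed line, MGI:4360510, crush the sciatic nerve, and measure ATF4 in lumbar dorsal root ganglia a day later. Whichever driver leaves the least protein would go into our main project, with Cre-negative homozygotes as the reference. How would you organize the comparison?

First establish that there is protein for Cre to remove. In at least one colony with this allele, homozygotes have no detectable ATF4 induction in the ganglia after crush, even without Cre. Both drivers could then give blank lanes and look perfect, however well or badly they recombine. Assume your homozygotes are deficient until shown otherwise, even if neo has been removed.

1. Before making either driver cross, intercross heterozygotes to obtain about three Cre-negative homozygotes and three wild-type littermates. Allow extra litters, since homozygotes reportedly survive poorly.

2. Crush one sciatic nerve in each mouse. At 24 hours, collect the lumbar ganglia from the injured and uninjured sides separately.

3. Blot ATF4, p-c-Jun and a loading control, with both genotypes on the same membrane. The injured side should show increased p-c-Jun in both genotypes, and injured wild types must give a clear ATF4 band. If either requirement fails, fix the surgery or the blot before interpreting anything.

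4. Compare the induced ATF4 bands directly. Do not substitute Ddit3 or Ppp1r15a measurements, because both are still induced in the injured ganglia of deficient homozygotes. Sequencing the allele will not measure the remaining protein either.

5. If homozygotes match wild types, make both crosses. Measure ATF4 after crush in each Cre-positive group relative to its Cre-negative littermates, and use tissue sections to see which neurons lose it, since the drivers cover different populations.

6. If the homozygote band is weak or absent, drop this allele from the driver comparison. Obtain another floxed Atf4 allele and put it through the same test. If your real aim is simply to lower ATF4 in sensory neurons, knockdown in wild-type mice is an alternative, though you should plan for partial suppression.

Set up the heterozygote matings now, and rank the drivers only on an allele that induces ATF4 normally without Cre.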